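A total overstates the thing it is named after whenever other things feed into it.

Seaweed chemists precipitate alginate, a gelling polysaccharide, with calcium and weigh the pellet. After mild extraction, much of that pellet can be other material, so its weight exaggerates the yield until the constituent sugars are measured.

Spectroscopists treat a shrinking infrared band from free amide groups as evidence of hydrogen bonding. In some amides oxidised by light, radicals also shrink it, probably by gathering neutral molecules around them. In neither case would repetition remove the excess.

**Exercise**

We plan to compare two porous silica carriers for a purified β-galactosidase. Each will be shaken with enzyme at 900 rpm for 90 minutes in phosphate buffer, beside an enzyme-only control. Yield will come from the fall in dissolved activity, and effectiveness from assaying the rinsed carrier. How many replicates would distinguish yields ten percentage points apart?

**Solution**

First ask what would be replicated: a loss with several possible sources, whose bias survives averaging. Lost activity corresponds to the pellet weight or the shrinking band, bound enzyme to the alginate or hydrogen bonds, and inactivated enzyme to the unwanted extra. The harsher carrier could reproducibly appear to bind more.

A shaken carrier can inactivate dissolved enzyme while the enzyme-only control stays intact. With glycosyltransferases on cellulose, this can double apparent yield and halve effectiveness. On silica it is a suspicion, so run a pilot, perhaps in triplicate. Measure protein and activity before loading and in supernatant plus rinses, blanking with carrier-shaken buffer and checking for precipitate. A fall in units per milligram beyond replicate error would indicate inactivation. Calculate both yield and effectiveness from the protein removed, and choose the replicate number from the scatter of those protein-based yields.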